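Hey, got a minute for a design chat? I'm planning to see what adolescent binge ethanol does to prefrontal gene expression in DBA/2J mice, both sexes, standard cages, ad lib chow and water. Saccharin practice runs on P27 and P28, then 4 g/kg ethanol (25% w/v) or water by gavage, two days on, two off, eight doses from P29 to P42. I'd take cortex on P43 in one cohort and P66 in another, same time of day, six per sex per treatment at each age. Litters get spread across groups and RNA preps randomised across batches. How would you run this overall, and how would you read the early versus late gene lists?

A 4 g/kg gavage intoxicates a mouse heavily, but it clears in roughly five to eight hours. For a 15 g animal, that's 0.24 mL and about 0.4 kcal, against roughly 10 kcal eaten daily. Could lost feeding make this a nutrition experiment? That would take a sustained shortfall, and mice eat mostly at night. Dose in the morning and they'll have largely recovered by dark, with free chow and two-day breaks to make up any missed meals. Water gavage is a suitable control, and you'll be weighing them for dosing anyway.

So I'd run it as planned. Keep dissection boundaries consistent, alternate groups at collection, and fit both ages in one model with treatment, age, sex and treatment by age, accounting for litter and batch. That gives twelve per treatment at each age, though only large sex-specific effects will be detectable.

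P43 is about a day after the last dose, so read that list as the response to recent repeated ethanol, including withdrawal, to which DBA/2J mice are sensitive. P66 is 24 days out, so it shows what persists or emerges as the cortex matures. I'd expect it to be the subtler list.

Compare fold changes and the interaction term before calling genes transient, persistent or late-emerging, since a gene can drop off one list just by narrowly missing the cutoff. Then see which pathways move together in each class.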